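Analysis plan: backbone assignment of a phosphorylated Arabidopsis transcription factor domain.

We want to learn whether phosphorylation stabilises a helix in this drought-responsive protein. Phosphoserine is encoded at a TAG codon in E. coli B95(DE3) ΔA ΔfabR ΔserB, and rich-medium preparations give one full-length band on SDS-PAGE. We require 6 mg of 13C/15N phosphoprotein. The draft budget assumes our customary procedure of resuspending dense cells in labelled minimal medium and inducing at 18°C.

Rationale. We will replace the budgeted procedure with low-density growth in complete labelled medium and warm expression. This host has no release factor 1, so failed phosphoserine incorporation lets near-cognate tRNAs insert ordinary residues. The customary procedure could give an excellent yield in which up to nine molecules in ten lack phosphate.

Culture procedure.

1. About ten fresh cotransformant colonies will seed 25 mL of buffered, glucose-rich, non-inducing medium with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. This will grow overnight at 37°C to OD600 3–8.
2. We will dilute it 1:100 into Celtone complete, using 100 mL per 500 mL baffled flask. This serves as the entire medium and provides the serine the host requires.
3. Flasks will shake at 37°C and 200 rpm. Cells will never be concentrated before expression.
4. At OD600 0.6–0.8, we will add 1 mM IPTG and express at 37°C, moving towards 25°C only for solubility.

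Pilot. Evidence for these conditions is narrow and sites may differ, so we will first test 25, 30 and 37°C in unlabelled medium, harvesting after several hours and overnight. Purified samples will run on Phos-tag gels beside the unphosphorylated domain. The phosphorylated fraction is shifted intensity divided by shifted plus unshifted intensity.

Decision rule. Conditions will be ranked by that fraction first and yield second. Culture volume in litres will equal 6 mg divided by the product of purified yield in mg/L, phosphorylated fraction and recovery from further separation.

Acceptance. The labelled batch will undergo Phos-tag analysis and mass spectrometry. A species 80 Da lighter indicates dephosphorylation, whereas another residue, such as glutamine, indicates misreading. We anticipate 10–20% unmodified protein and will try ion exchange if it complicates assignment.

Contingency. If the domain needs cold expression, we will consider dense labelling in a host retaining release factor 1, provided truncated chains are easily removed.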